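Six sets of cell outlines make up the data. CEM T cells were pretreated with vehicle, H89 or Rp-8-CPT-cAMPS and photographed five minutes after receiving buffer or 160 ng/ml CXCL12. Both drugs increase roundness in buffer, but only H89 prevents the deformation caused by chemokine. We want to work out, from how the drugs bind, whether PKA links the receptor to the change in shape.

Most people would first believe the selective antagonist and declare H89 nonspecific. That assumes the antagonist is equally potent before and after stimulation.

Let C be cAMP concentration, Ka its half-activating concentration, I the intracellular antagonist concentration and Ki its inhibition constant. Treating them as rivals for one site gives

activity = (C/Ka)/(1 + C/Ka + I/Ki).

Activity halves when I/Ki = 1 + C/Ka, so

IC50 = Ki × (1 + C/Ka).

For illustration, take I = 4Ki. Inhibition approaches 80% at very low cAMP, but is 50% at C = 3Ka and 25% at C = 11Ka. H89 competes with ATP and avoids this penalty. Nor does Gi coupling ensure that C falls, for CXCL12 swiftly raises it in CEM cells, with calcium contributing.

The remedy follows: hold I fixed and reduce CXCL12 three- to fourfold, to about 40–50 ng/ml. Provided controls still deform, compare each treatment's change from its buffer baseline. Restored inhibition implicates PKA if its activation precedes deformation and the anchoring disruptor Ht31 also blocks the response.

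This model is rough, and competition remains inferred. Test its prediction that a PKA biosensor escapes inhibition at 160 ng/ml.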